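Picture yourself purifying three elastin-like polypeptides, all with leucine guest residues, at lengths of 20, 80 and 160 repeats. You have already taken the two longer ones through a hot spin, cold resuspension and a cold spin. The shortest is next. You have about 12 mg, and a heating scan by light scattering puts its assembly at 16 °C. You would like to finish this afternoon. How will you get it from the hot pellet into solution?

The temperature at which chains assemble on heating need not be the temperature at which they separate on cooling. Subtract the second from the first and you have the hysteresis. For short, hydrophobic chains, that gap can reach some 15 to 20 degrees. Starting from 16 °C, you might have to cool to around freezing or below. So although your longer proteins dissolve readily, the shortest may leave with the debris in the cold spin.

Two actions matter most. First, warm it only until it aggregates, spin promptly, and get the pellet straight onto ice. Even your bench counts as warm. Second, before the cold spin, give the suspension 30 minutes in a sonication bath kept full of ice. Use over 30 mL of cold buffer for your 12 mg, since trouble grows above about 0.4 mg/mL.

Not every laboratory sees this behavior, so test yours. Spin a small sample and run both fractions on a gel. Product in the pellet calls for more cold buffer and more sonication.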